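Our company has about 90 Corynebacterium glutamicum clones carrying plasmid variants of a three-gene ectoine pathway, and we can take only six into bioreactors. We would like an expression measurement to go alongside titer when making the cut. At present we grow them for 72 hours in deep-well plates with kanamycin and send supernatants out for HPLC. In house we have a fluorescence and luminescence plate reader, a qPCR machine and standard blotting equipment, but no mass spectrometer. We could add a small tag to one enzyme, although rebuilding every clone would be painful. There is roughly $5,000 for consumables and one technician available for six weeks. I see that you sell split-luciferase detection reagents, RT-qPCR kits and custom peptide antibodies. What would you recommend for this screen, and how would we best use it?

I would skip all three for the full panel. Expression rarely improves on titer for ranking, and one tagged enzyme cannot show pathway balance. Stability is a more useful second criterion.

1. Rerun all 90 in triplicate with randomized positions, pooling replicates if HPLC is costly. Record titer and OD600.
2. Passage the best 15 for about 30 generations without kanamycin, then compare counts on selective and plain agar.
3. Retest original and passaged cultures in baffled flasks of bioreactor medium, sampling at 24, 48 and 72 hours.
4. Choose six stable, high producers and sequence their plasmids.

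If you still want expression data, use RT-qPCR on those 15, since it needs no rebuilding. Bead-beat cells from exponential growth and again as OD levels off, since clones that match early may diverge later. Measure all three genes against two reference genes that are stable across both phases, including no-RT controls for plasmid carryover. Let titer decide if the rankings disagree.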